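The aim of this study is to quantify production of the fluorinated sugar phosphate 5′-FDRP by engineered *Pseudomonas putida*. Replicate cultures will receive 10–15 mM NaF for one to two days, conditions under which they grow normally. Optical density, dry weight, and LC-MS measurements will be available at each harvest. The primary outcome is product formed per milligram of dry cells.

Phosphorylated metabolites are usually measured in pellets alone, which here could miss most of the product. We expect 5′-FDRP mainly in the medium, whether through leakage or export. We will therefore quantify medium, wash, and pellet as concentration × volume ÷ spike recovery, sum them for equal culture volumes, and divide by dry weight. Because the precise split is uncertain, we will also report the medium's share. Growth curves can hide fluoride-associated membrane damage, so we will assess it with propidium iodide against equimolar NaCl and no-salt controls.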